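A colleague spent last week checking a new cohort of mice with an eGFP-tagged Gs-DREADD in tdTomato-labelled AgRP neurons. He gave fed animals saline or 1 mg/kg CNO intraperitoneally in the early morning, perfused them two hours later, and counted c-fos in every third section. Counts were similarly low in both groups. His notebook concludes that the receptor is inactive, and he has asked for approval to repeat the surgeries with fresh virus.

**Review:** Postpone the surgeries, because a working receptor could give exactly these counts. Gs signalling in AgRP cells can produce phosphorylated CREB (pCREB) and several days of extra eating while c-fos stays at baseline. Strong c-fos is characteristic of Gq activation, which leaves pCREB apparently unchanged.

He should stain the remaining sections for pCREB and use an antibody against eGFP to confirm expression. His main outcome should be 100 × (pCREB and tdTomato double-positive cells) / (tdTomato cells), with one value per mouse.

This cohort can then serve as a pilot. With group difference Δ and between-mouse standard deviation σ, confirmation needs roughly 16(σ/Δ)² + 1 animals per group for 80% power at two-sided α = 0.05. That run should include reporter-only mice on CNO, a 20-hour fasted group to verify pCREB staining, and a Gq group to verify c-fos staining. Following intake for 72 hours in other mice would provide a functional check.

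He should retain c-fos as a secondary outcome, since the slim evidence available leaves room for small effects or induction at other times.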